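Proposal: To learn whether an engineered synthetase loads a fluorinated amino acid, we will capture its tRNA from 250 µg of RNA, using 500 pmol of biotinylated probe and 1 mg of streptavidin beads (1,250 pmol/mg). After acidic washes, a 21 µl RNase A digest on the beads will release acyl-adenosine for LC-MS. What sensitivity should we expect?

Review: One ingredient is supplied well beyond need. Yields often peak and then fall as an excess starts to interfere. Too much of a short crosslinker, for example, makes certain polymers soften at lower temperatures, probably because it uses up attachment sites without joining chains.

Your excess is beads, with capacity for 2.5 times the probe. In so small a digest, expect them to cost more than half the signal, probably by hindering digestion, though the evidence is narrow. A modestly active synthetase could look inactive.

Please start with just enough capacity, about 1.25 times the probe, or 0.5 mg. Compare 0.25, 0.5 and 1 mg in triplicate, and keep the smallest mass giving near-maximal signal. For greater sensitivity, add input RNA.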